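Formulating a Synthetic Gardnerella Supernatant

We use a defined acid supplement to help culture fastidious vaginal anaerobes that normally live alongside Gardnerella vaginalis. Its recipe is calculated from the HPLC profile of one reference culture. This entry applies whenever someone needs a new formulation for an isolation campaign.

Each profile comes from one strain's enzymes, so the recipe inherits that strain's defects.

1. Identify the source. Reject type strain ATCC 14018, which has a premature stop in pyruvate formate-lyase and secretes no detectable formate, a nutrient for an Eggerthella-like anaerobe.
2. Start from a producer such as UPII 315-A, because working pathways outrank type status.
3. Inspect its acid-pathway reading frames, since broken genes still match in searches.
4. Calculate the recipe from triplicate 48-hour anaerobic cultures minus sterile medium, because growth alone does not demonstrate secretion.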